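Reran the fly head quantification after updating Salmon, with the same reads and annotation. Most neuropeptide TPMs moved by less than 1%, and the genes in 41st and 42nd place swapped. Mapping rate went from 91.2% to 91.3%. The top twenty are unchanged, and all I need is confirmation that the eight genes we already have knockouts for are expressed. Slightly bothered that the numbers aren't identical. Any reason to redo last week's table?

No, keep last week's table. Shifts of under 1% are normal between Salmon versions, and even identical multithreaded runs can differ slightly, so closely ranked genes will sometimes swap places. That has no bearing on whether your eight genes are expressed. Just record which version produced the table and carry on with the knockouts.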